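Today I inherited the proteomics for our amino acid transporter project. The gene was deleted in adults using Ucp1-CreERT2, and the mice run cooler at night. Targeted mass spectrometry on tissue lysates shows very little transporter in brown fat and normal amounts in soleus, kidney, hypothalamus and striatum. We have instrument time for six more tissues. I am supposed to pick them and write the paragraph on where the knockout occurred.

I could pick six more metabolic organs, but they would be six more guesses. A mass spectrometer has the same blind spots as qPCR here: it averages each lysate and sees nothing I leave undissected. This driver can recombine in scattered choroid plexus cells while the usual brain regions and peripheral organs look untouched. That evidence is slim and qualitative, but the plexus is a transporting epithelium, so I need to check whether it expresses our protein.

I will postpone the selection until we have crossed our line to Rosa26-tdTomato. Age, tamoxifen and housing temperature must match, with Cre-negative mice for background and uninduced carriers for leak. I will scan organs broadly under the fluorescence stereomicroscope, then section, taking care not to pull the plexus out of the ventricles.

Whatever glows gets dissected separately from our knockouts for deletion PCR, since labeling does not prove our allele recombined. An extra site that could affect temperature would call for a second driver. Today's paragraph will list the measured tissues and identify the choroid plexus as a described site of reporter recombination that we have yet to examine.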